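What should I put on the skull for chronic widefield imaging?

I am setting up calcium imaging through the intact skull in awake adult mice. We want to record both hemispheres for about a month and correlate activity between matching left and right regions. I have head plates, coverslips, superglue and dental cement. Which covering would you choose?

Use Norland Optical Adhesive 61 alone under a coverslip. It stays liquid until you apply UV, so you can remove every bubble under magnification, then shield the eyes and cure. Superglue and methacrylate cement harden by themselves and tend to lock in blind patches, each of which also costs you the comparison with the opposite side.

Skip chemical pretreatment. EDTA offers no measurable gain in vessel visibility, and urea/detergent clearing usually clouds within weeks. Experience varies between labs, so photograph your first windows weekly to confirm that they last.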